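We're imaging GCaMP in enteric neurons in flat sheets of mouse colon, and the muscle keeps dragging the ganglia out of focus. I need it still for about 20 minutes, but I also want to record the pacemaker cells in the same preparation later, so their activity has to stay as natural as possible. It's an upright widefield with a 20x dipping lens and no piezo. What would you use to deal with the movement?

I'd start with mechanical restraint and no drug. Stretch the sheet taut on Sylgard with closely spaced fine pins, then hold the imaging area down with a slice anchor or small wire frame. Removing the mucosa helps it lie flat, but leave the muscle layers together to preserve the pacemaker networks. Choose ganglia near the restraint and correct leftover sideways drift with image registration, which won't rescue lost focus. Stretch affects activity, so keep it consistent.

If that isn't enough, try inhibiting the contractile machinery with para-aminoblebbistatin, starting around 10 to 25 µM, which should largely spare calcium entry. Smooth muscle is less sensitive than cardiac muscle, so pilot the dose. Avoid ordinary blebbistatin, which is fluorescent and phototoxic under blue light. Wortmannin is another option, but is irreversible and also inhibits PI3 kinase.

The usual solution, 1 µM nifedipine or nicardipine, is the most dependable fallback. However, L-type block can alter colonic pacemaker calcium signals and washes out poorly. If you need it, record the pacemaker cells first and add it only for the neurons, or use an adjacent piece if the order is fixed.

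Keep the bath at 35 to 37 °C, since cooling quietens the muscle but also slows the pacemakers. A short pacemaker recording before any drug will show you whether their activity has changed.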